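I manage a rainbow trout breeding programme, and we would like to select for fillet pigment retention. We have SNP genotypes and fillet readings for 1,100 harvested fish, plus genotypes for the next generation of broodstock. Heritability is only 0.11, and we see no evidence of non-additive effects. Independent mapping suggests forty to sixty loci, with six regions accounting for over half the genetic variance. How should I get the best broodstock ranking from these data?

When a trait has only about fifty loci, a handful usually carry much of its genetic variance. A locus with allele frequency p and effect a contributes 2p(1−p)a², so common alleles with large effects dominate. GBLUP, the standard choice, barely benefits because its prior variance is identical for every marker. A tuned random forest can keep splitting near those loci and may outperform it even under strict additivity. Having just 1,100 fish and a low heritability strengthens the case for trying one.

Start by simulating your trout population and marker panel. Use 50, 100 and 5,000 QTL, crossed with heritabilities of 0.1 and 0.5 and with your present and a larger reference. Keep each smaller set of loci or fish inside the larger one.

Next, see which scenarios reproduce the share of variance in your top six regions. This is the most important judgement, since the forest deteriorates as QTL multiply and GBLUP hardly responds. By 100 loci, the advantage may have vanished.

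Choose the forest's leaf size and markers per split on a replicate kept for tuning. Then train both models on about twenty further replicates, identical for each model, and predict the offspring generation. Calculate accuracy as the correlation with true breeding values. Subtract GBLUP's accuracy from the forest's within each replicate, and report each scenario's mean difference with its standard error.

Finally, regress true values on predictions. A forest slope above one means that its predictions are too tightly bunched, although their order may still be better.

Adopt the forest only if its gain, probably modest, holds in the plausible scenarios, and compare it with Bayesian variable selection first. These expectations come from a single livestock simulation design. Major genes on a polygenic background were not covered, so simulate that case too.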